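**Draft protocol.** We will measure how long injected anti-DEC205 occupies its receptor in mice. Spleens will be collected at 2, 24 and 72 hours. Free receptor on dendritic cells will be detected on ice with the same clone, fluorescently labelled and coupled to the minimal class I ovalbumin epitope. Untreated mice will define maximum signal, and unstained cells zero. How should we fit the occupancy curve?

**Comments.** The calculation assumes that a probe with something extra attached still binds only one thing. Extra parts can disturb or create molecular contacts, so the final combination needs testing. In yeast, two individually tolerated enzyme tags can together halt growth without arginine, possibly by unsettling a shared assembly.

Your extra part is the epitope, which is known to bind dendritic cells itself, even on ice and without DEC205. Fully occupied cells will therefore still stain, and any fit will underestimate occupancy. Settle the baseline first.

1. Block untreated cells with 100 µg/ml unlabelled antibody for 15 minutes, then measure residual staining.
2. In parallel, test 15 µM free unbiotinylated peptide, alone and with antibody. Avoid CpG-coupled stocks, which bind by a further route.
3. For each subset, calculate (unblocked − blocked)/(unblocked − background) from median fluorescence.
4. Switch to a cargo-free probe or, if antigen is needed, a longer peptide or genetic fusion. Once receptor blockade brings staining to background, fit occupancy relative to total surface receptor measured with a non-competing clone at each time point, because injected antibody also down-regulates DEC205.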